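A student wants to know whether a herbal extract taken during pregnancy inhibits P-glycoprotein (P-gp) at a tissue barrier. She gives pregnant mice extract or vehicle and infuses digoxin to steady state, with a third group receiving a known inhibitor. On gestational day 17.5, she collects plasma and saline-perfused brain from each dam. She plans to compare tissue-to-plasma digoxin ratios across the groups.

**1. When can digoxin miss a loss of P-gp activity?**

It can do so in transfer to the mouse fetus. Gap junctions link the placenta's two syncytial layers and apparently carry narrow, poorly permeable drugs around the transporter.

**2. Do her samples depend on that route?**

No. She sampled maternal brain, where P-gp faces the blood on a single endothelial layer and digoxin is a sensitive probe.

**3. How should she proceed?**

She should divide brain concentration by plasma concentration for each dam and compare groups as planned. A higher ratio with extract supports inhibition.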